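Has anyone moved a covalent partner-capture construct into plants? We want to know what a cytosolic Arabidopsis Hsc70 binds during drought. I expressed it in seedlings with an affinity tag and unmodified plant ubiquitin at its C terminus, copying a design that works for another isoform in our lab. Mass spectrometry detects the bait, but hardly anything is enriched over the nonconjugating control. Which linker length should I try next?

Leave the linker alone for now and mutate lysine 48 of the fused ubiquitin to arginine. That lysine is where a major proteasome-targeting chain grows, in plants as in animals. A chaperone that helps dispose of clients may be degraded together with everything it traps, and a longer linker would leave that site in place. Your successful isoform does not rule this out, since one paralog can lose virtually its whole partner list while another is spared.

Introduce K48R into both isoforms so they remain comparable. Give each a matching control without the two terminal glycines, and express the mutant ubiquitin alone to identify background. Once blots show ladders for the active fusions and none for the truncated ones, collect roughly a dozen denaturing purifications of each. Recovery of HOP and HSP90 would be a good sign.

I am extrapolating from human cells, where degradation is only the likely explanation. Before raising new lines, try both ubiquitin versions in protoplasts, with and without brief MG132 treatment. A wild-type ladder that strengthens toward the K48R one would be suggestive, though this is not an established test.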